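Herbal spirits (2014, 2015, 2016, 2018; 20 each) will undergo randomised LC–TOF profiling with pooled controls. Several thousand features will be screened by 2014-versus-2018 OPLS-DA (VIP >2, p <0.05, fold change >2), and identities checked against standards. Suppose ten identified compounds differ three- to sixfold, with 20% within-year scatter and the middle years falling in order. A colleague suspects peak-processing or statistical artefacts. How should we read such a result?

The obvious reading is that these ten compounds really differ among the production years and change progressively with the age of the spirit.

Selection could undo that reading if the differences were marginal. Screening several thousand features at p <0.05 can pass a hundred or more by chance, and OPLS-DA can separate groups using noise. Here, however, even a threefold difference with 20% scatter is roughly five within-year standard deviations on a log scale. With 20 samples per year, that gives a t statistic of roughly 17, which would comfortably survive correction for every feature tested. Picking the strongest features may inflate their fold changes slightly, but cannot create gaps of this size. The 2015 and 2016 samples also played no part in selection, so chance hits would have no reason to place them in order.

Peak processing could mislead through misalignment, faulty integration, or adducts and fragments being counted as separate compounds. To explain this result, such errors would have to track production year across 80 randomised injections, remain consistent within each year and produce intermediate values for the middle years. Randomisation prevents drift from lining up with year, the pooled controls show whether each peak is measured reproducibly, and the standards tie the features to actual compounds. Missed or misaligned peaks would tend to give erratic or absent values, rather than tight, ordered groups. Semi-quantitative response limits how exactly a signal ratio equals a concentration ratio, but is very unlikely to manufacture these trends in such similar samples.

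The obvious reading holds. We will report the ten compounds as markers distinguishing these production years, with approximately three- to sixfold differences in relative abundance between 2014 and 2018, and show all four years' values, adjusted p values and pooled-control precision.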